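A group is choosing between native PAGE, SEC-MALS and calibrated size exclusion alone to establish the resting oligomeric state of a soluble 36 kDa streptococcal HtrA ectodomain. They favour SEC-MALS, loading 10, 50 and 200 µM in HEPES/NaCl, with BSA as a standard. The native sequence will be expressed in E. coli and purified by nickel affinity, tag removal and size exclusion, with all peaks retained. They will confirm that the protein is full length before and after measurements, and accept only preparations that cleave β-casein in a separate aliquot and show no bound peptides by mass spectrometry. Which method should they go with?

A mass near 108 kDa, or some larger multiple of 36, would suggest a resting oligomer, but HtrA proteins can also assemble around substrates. An active protease might carry peptides from E. coli or generate them by digesting itself, and so appear assembled when it is really engaged. The group's criteria address both routes: preparations must show no bound peptides, and the protein must be full length before and after measurement. Casein is confined to a separate aliquot and cannot trigger assembly in the measured sample. A catalytically dead mutant would therefore add little, and would mean giving up the native sequence.

A monomer could mislead for different reasons. Misfolded protein might fail to assemble, but casein cleavage argues against a wholly inactive preparation. The tag is removed, so it cannot obstruct an interface, and keeping every purification peak means an oligomer will not have been discarded. Dilution on the column could separate a weak complex, but the twentyfold loading range gives a good chance of seeing mass rise with concentration. A constant 36 kDa would support a monomer over the concentrations that actually elute. That finding would apply to the soluble ectodomain, which is what they set out to describe.

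The methods differ mainly in whether shape can pass for mass. A protease domain with a flexibly attached PDZ domain may elute early, so calibrated size exclusion could make an extended monomer look like a dimer. Native PAGE adds dependence on charge and on the gel buffer. Light scattering gives mass independently of elution position, and their loads, about 0.36 to 7.2 mg/mL, should give enough signal to distinguish monomer, dimer and trimer. HEPES/NaCl suits the detectors, and BSA provides for their normalisation and alignment.

The group should go with SEC-MALS at the three planned concentrations, keeping the preparation and acceptance criteria as they stand.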